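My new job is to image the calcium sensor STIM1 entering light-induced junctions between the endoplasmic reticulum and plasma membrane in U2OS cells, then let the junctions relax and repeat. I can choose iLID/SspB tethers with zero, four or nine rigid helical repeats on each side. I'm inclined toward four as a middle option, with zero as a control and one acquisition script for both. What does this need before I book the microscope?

Four is a poor compromise. In U2OS cells, the shorter spacers keep STIM1 partly or mostly out, while nine repeats allow extensive overlap. I also have to deplete calcium stores, or STIM1 won't enter at all.

That choice costs time. In this line, longer spacers make junctions appear faster, reach a greater size and linger longer, with more surviving to the last frame. A script paced for my zero-repeat control risks firing again too early.

I'll log prestimulus membrane brightness, run zero and nine through the same light cycle, and track recovery with non-activating light for at least five of the slower half-times. An exponential fit with a floating plateau will give me each half-time and the fraction of added area that stays. I'll compare these overall and in brightness-matched cells. If matching removes the difference, I'll control expression, and if there's none either way, one script is enough. Otherwise each gets its own rest period.

I'm going with nine repeats and depleted stores, with baseline confirmed before each repeat.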